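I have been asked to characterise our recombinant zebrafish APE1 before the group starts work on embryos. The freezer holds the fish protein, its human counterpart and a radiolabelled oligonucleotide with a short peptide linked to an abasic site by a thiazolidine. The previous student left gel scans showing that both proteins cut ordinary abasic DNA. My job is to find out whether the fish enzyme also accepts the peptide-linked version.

A product band appears when the enzyme cuts within the time allowed, in whichever buffer someone chose. An empty lane therefore describes those conditions as much as the protein. Human APE1 hardly touches this adduct in 10 mM MgCl2 at pH 7.5, even at micromolar levels, so simply loading more fish protein could mislead me.

I need that buffer alongside one with 0.1 mM MgCl2 at pH 6.8, and I must check that stock EDTA won't swallow the little magnesium present. In the second buffer, the human enzyme should level off around 20 nM and take tens of minutes. I can't assume the fish enzyme matches it, so I'll titrate both from 0.1 to 600 nM, sample for 40 minutes and go longer at the plateau.

I'll anneal just before use and measure the adduct band's share of each lane against no-enzyme and EDTA controls. Then I'll move the label to the 3′ end, where direct incision gives a fragment slower than the abasic product. Only if both buffers fail with abundant enzyme and long incubation, while ordinary abasic DNA is cut, will I write "resistant".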